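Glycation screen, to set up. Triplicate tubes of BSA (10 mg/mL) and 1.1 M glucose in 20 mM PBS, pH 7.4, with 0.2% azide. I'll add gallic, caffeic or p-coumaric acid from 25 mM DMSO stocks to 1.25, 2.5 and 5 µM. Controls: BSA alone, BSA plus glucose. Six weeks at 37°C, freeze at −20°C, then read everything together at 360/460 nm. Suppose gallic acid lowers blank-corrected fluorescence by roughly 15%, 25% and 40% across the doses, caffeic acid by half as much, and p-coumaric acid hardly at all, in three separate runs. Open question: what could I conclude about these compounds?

Fluorescence at 360/460 nm reports fluorescent advanced glycation end products (AGEs), so the comparison is each treatment against BSA plus glucose. That control has no DMSO, and solvent rises with dose. Could it produce the trend?

The top dose is a 5,000-fold dilution of stock, giving 0.02% DMSO, or roughly 3 mM. That is far too little to alter albumin folding or fluorescence appreciably. DMSO does scavenge hydroxyl radicals, but every tube already contains 1.1 M glucose and about 30 mM azide, which will intercept far more of them. Also, all three compounds bring the same solvent at each dose, and p-coumaric acid hardly moves the signal. DMSO cannot explain the differences between them and is not a plausible source of a 40% drop.

The effects are graded with dose and repeat in three separate runs, with treated and control tubes sharing incubation, freezing and reading. The order also makes chemical sense. Gallic acid has three phenolic hydroxyls, caffeic acid two and p-coumaric acid one, consistent with antioxidant or metal-chelating activity slowing the oxidative steps of AGE formation, although this screen does not establish mechanism.

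I could conclude that gallic acid dose-dependently inhibits fluorescent AGE formation in this BSA–glucose system, by about 40% at 5 µM. Caffeic acid is about half as effective, reaching roughly 20%, and p-coumaric acid has little or no activity over 1.25–5 µM.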